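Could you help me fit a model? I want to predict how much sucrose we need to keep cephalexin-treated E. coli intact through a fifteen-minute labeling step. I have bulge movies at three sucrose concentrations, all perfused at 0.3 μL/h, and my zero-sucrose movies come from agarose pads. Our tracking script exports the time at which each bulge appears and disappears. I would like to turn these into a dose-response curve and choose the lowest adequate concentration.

The natural first move is to fit lifetime against sucrose using all four sets, but that could recommend too little sucrose. Even slow flow can detach bulges, which stop growing and persist whatever happens to the cells you want to label. Your zero point also lacks flow, so the curve would mix two effects.

First, replace the pad data with a zero-sucrose run at 0.3 μL/h, matching the device, drug and medium switch.

Second, rescore the movies. Mark detachment wherever a gap opens or a bulge moves independently, then follow bulge and body separately. Censor bulges that drift out of view or outlast recording, since disappearance need not mean rupture.

Third, model rupture and detachment as competing outcomes. Simply removing detached bulges introduces bias, because longer-lived ones have more time to detach. For each dose, report the detached fraction and lifetimes with and without them. Choose your concentration from the probability of remaining attached and intact at fifteen minutes, with bootstrap intervals.

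These precautions are not a validated correction, so confirm that cell bodies survive labeling at your chosen dose.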